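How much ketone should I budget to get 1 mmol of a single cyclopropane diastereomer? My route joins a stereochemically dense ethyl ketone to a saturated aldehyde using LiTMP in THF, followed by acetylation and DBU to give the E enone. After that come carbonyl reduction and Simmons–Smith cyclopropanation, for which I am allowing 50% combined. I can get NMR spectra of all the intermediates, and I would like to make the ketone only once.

Keep the enolate cold, because your budget depends on how much of the enone is E. Add LiTMP (2 equivalents) dropwise at −78 °C, stir for 30 minutes, warm to an internal −50 °C for 20 minutes, and recool to −78 °C before adding the aldehyde.

With complex polyketide ethyl ketones, enolization above −30 °C leaves roughly one part Z to three parts E even after DBU. The cold schedule gives excellent E selectivity. Simmons–Smith cyclopropanation is stereospecific, so any Z carried forward becomes the wrong diastereomer. Don't budget on recovering it with more DBU, which is unproven.

At roughly 60% for the small-scale enone sequence, you need 1 ÷ (0.60 × 0.50), or about 3.3 mmol of ketone. Losing a quarter as Z would raise that to about 4.4 mmol at the same yields.

The selectivity figure has few examples behind it, so make additional ketone for two small pilots, one cold and one differing only in warming above −30 °C. Compare their crude enones by NMR. Size the main batch from the cold pilot's yield of E, and if warming adds Z, enforce that schedule throughout.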